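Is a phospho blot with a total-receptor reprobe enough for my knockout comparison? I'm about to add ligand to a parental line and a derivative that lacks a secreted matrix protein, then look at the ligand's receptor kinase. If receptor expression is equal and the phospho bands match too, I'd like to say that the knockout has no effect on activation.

Dividing phospho by total is standard, but it lumps internal receptor with the receptor your ligand can actually bind. Myotubes cultured without ColQ show the danger: total MuSK and phospho/total look normal, while surface MuSK is about two-fifths lower and phosphorylation per surface receptor is considerably higher. This isn't established for other proteins, so test yours.

Biotinylate spare, unstimulated dishes with a membrane-impermeable reagent, pull down with streptavidin, and normalize your receptor to transferrin receptor. Given equal input totals, divide phospho/total by that surface value, each as a fraction of parental. Show all three before claiming no effect.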